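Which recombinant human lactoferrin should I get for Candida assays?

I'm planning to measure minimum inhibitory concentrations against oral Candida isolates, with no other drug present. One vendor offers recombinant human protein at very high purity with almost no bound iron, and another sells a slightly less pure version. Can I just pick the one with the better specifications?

Get samples of both. With bovine lactoferrin, iron loading wipes out measurable activity, yet a very pure product can trail dairy powder about eightfold after equal iron depletion. That gap is unexplained and isn't established for recombinant human protein, so check yours. Run replicate MICs together in your medium, ideally including a known active lot. If they differ beyond replicate noise, test each untreated, depleted and loaded, with protein and iron remeasured. The weaker one catching up after depletion suggests iron, while a lasting gap at similarly low saturation suggests another difference. Buy on the MICs.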